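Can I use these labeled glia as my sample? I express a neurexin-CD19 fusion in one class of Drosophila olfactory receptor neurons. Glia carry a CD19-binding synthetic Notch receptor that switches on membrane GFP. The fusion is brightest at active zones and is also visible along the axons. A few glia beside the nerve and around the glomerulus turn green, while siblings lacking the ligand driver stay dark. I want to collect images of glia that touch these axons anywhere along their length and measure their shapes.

Yes, go ahead and treat them as glia that have contacted your ligand-bearing neurons.

Neurexin fusions cause trouble when labeling is taken as proof of a synapse. Even with strong enrichment at active zones, leftover ligand on axon shafts probably activates receptors on cells that merely touch them. Someone mapping connectivity would therefore need to test the ligand against known non-partners, starting with synaptobrevin or syndecan fusions. Reports on targeting differ between labs, so that person would have to check it in their own circuit.

You, however, want glia that touch the axons anywhere. A glial cell activated by ligand on a shaft is a correct hit, and you are making no synaptic claim that it could undermine. There is no reason to change the construct.

Image the green cells with consistent settings, reconstruct their outlines and take your measurements, keeping the driverless siblings as the background control. Describe the sample as contact-labeled glia. As with any reporter, some contacting cells may stay dark, so avoid calling it a complete census.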